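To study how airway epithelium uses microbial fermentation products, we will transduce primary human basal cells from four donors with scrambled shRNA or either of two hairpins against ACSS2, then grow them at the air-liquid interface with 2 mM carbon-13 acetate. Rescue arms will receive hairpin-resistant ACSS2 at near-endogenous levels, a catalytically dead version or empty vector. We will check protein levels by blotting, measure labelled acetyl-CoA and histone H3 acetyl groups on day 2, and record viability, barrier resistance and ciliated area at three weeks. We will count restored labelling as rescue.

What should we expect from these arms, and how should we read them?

I would expect both hairpins to reduce acetate-derived labelling, wild-type ACSS2 to restore it, and the dead enzyme to resemble empty vector. Histone acetyl groups should show this more clearly than whole-cell acetyl-CoA, which includes a mitochondrial pool that ACSS1 can label independently. Off-target effects and overexpression artefacts seem well covered by the two hairpins and near-endogenous rescue.

My main reservation is that acetate and glucose feed the same acetyl-CoA pool. When ACSS2 falls, ATP citrate lyase can probably make up the difference in glucose-rich medium. The labelled share could then drop and recover while total histone acetylation never changes. Restored labelling would show that the enzyme is working again, but not that the cells needed it. Normal viability, resistance and ciliation at three weeks are therefore quite plausible, and would not mean that knockdown failed.

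Time and dose could also conceal an effect. Acetyl-CoA turns over within minutes and many histone acetyl groups within hours, so day 2 probably reflects steady state. That still reports acetate's contribution against unlabelled sources, and a short pulse is unnecessary for that question. However, 2 mM is generous enough for residual ACSS2 to work near capacity, so labelling may fall less than the blot suggests. Acetate exhaustion seems unlikely at that concentration with ordinary feeding.

I would run the arms as designed, and also quantify total acetyl-CoA and the acetylated fraction of H3 from the same samples. Within each donor, read labelling restored by active but not dead enzyme as rescue of acetate use. If the totals hold steady, the cells have most likely switched carbon source. Reserve the claim of functional rescue for a three-week defect that appears with both hairpins and is reversed by wild-type ACSS2.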